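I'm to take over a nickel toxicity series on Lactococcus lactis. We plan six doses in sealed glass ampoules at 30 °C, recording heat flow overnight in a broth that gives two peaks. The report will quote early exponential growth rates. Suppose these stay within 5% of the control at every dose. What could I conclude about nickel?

I'd be letting one figure speak for several things that needn't move together, and then a steady or opposing part can disguise a changing one. I remember this from the illusion of owning an extra rubber hand. A wrong-sided hand reduces ownership while doubled touch stays high, so a pooled questionnaire shows little.

My figure joins maximal rate to nutrient saturation, and is taken before the second phase begins. I could conclude that early growth is preserved, but "nontoxic" might be badly wrong. I can't predict what nickel does, though uranyl can weaken later-phase affinity roughly tenfold with little early sign.

So I'll replot heat flow against cumulative heat and fit each phase for maximal rate r0 and half-saturation constant Hf. Then I'll calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. The control sits at (0.5, 0.5). Movement straight down means a lower maximal rate, towards the origin means lower affinity, and sideways means compensation. I'll report both coordinates for each phase.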